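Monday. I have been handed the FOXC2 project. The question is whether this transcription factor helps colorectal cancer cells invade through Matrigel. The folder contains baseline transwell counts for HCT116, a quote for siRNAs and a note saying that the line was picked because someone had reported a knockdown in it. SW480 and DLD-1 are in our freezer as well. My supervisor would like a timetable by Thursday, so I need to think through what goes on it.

An RNA-seq experiment records genes its authors never cared about. That means other people's control samples can tell me how much FOXC2 these lines make, without having been selected for a FOXC2 story. I don't know that amount yet. A knockdown bar chart won't supply it, since the control is scaled to one however weak it was, and a band could be a cross-reacting protein. If the message is missing, I would probably spend weeks on a null result or an off-target effect.

Today I'll pull supplementary tables from several unrelated studies per line and keep the untreated or vehicle columns. I'll mark any treated controls or uncertain identities. For each column I need FOXC2 divided by the protein-coding total, times 1,000,000, and the same for TBP. With counts, FPKM and TPM mixed together, only orders of magnitude matter. I'll disregard zeros from samples that barely detect modestly expressed genes.

I'm fixing the decision before I look. If HCT116 keeps coming out below about one part per million, I'll believe that over the single report and propose another line on Thursday.

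Our own stocks come next, side by side. I need intron-spanning primers, a positive control, and wells without reverse transcriptase and without template. I'll inspect raw Cts and work out 2^−(Ct FOXC2 − Ct TBP). The mid-thirties, or five or more cycles after TBP, will be my rough alarm. The antibody must prove itself on positive and negative lysates.

Transfection gets a date only once expression is clear. Failing that, I could overexpress FOXC2 against empty vector, although that asks only whether it can promote invasion. For a knockdown, I'll want protein loss, independent siRNAs that agree and rescue with a resistant construct.

I shouldn't declare the report wrong on low RNA alone. Stocks drift, scarce transcripts sometimes matter, and stimuli can induce genes. Solid expression under our invasion conditions would settle it for our cells.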